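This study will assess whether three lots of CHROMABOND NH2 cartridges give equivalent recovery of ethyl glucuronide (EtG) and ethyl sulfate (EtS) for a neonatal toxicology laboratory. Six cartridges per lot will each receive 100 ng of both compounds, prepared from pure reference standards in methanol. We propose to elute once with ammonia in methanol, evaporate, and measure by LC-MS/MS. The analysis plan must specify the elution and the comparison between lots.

The single elution is appropriate. Ammonia in methanol becomes a problem when the cartridge carries meconium extract, because the eluate then contains large interferences. That material calls for the hexane lipid steps, ammonia in acetonitrile to collect EtS, a wash with 1% formic acid in methanol, 3% acid to collect EtG, and matrix-matched calibration. Here the cartridges receive only reference compounds in methanol. There are no meconium impurities to release, and ammonia in methanol recovers nearly all of both analytes.

Conditioning, loading and eluent volume will be identical across lots, and processing order will be randomized. Deuterated internal standards will be added after elution so that they do not conceal cartridge losses. Eluates will be dried under nitrogen and dissolved in 100 µL of 0.1% aqueous formic acid.

Percent recovery will be 100 times the eluate's analyte-to-internal-standard area ratio, divided by that of an equal, unextracted aliquot. We will compare lot means and their confidence intervals for each compound, using one elution with ammonia in methanol throughout.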